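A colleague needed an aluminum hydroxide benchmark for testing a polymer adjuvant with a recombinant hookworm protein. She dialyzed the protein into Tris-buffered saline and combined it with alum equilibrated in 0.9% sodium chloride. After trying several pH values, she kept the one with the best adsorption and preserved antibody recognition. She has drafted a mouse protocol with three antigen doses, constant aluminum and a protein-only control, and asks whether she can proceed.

She can go ahead as drafted. Selecting by adsorption becomes risky when it leads to a buffer with very few ions, such as dilute Tris with sugar, because alum may then hold the protein well but elicit little antibody. Both of her components are in saline, however, so the mixture stays near 150 mM ionic strength whatever their proportions. Her benchmark is not handicapped by a lack of salt, and an additional salt arm is unnecessary. She should keep preparation times consistent and compare antibody responses after each immunization.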